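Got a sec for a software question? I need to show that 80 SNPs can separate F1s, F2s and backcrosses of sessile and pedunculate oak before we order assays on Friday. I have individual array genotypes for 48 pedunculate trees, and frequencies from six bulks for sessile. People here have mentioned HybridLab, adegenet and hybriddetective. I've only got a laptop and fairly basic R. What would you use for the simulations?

I'd simulate in base R and classify in NewHybrids. The three tools you mention are built around individual genotypes, which you lack for sessile.

With frequency vectors p and s, one F1 is rbinom(80,1,p) + rbinom(80,1,s). Replace one vector with (p+s)/2 for a backcross, or both for an F2. Make 200 per class, including both pure species, run 10,000 burn-in and 50,000 sweeps, and report the proportion correct at a posterior above 0.9.

Choose well-spaced SNPs using half the trees and bulks, then simulate from the other half to avoid flattering the panel. Linkage still makes this optimistic, and even held-out array bulks can exaggerate divergence, possibly by missing rare alleles. So rerun with sessile 0s and 1s set to 0.025 and 0.975, then all sessile frequencies shifted 0.05 towards pedunculate. That margin is a guess, so check it on individual trees from the bulks once assays arrive. If F2s and backcrosses blur, try 120 SNPs before ordering.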